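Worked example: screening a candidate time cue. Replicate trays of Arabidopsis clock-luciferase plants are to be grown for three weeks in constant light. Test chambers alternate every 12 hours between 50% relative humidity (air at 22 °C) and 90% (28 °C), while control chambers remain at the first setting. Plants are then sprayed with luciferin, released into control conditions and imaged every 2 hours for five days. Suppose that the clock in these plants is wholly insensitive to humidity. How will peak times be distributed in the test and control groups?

A clock-luciferase reporter glows in step with the promoter driving it, so each plant's peak time reveals the phase of its clock. In constant conditions, plants run at slightly different periods and drift apart. A difference of just half an hour per cycle adds up to roughly ten hours over three weeks. An effective daily cue corrects this drift, and the plants keep their shared phase for several cycles after it stops. Clustered peaks therefore show that something in the chamber entrained them.

Could that something be temperature? A fluctuation of a few tenths of a degree accompanying the humidity change would be a weak candidate. Here, however, the air alternates between 22 and 28 °C. Daily steps of about 4 °C are enough to entrain Arabidopsis in constant light, and these plants receive 21 cycles of a 6 °C step. The leaves will not escape it, since humid air reduces evaporative cooling during the warm half. Temperature compensation offers no protection either, because it stabilises the clock's period while leaving its phase responsive to temperature changes.

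**The test plants will have tightly clustered peak times, even though their clocks ignore humidity.** Replicate trays will peak at a consistent time relative to the former warm and cool intervals, with the exact hour depending on the reporter, and the cluster will gradually loosen over the five days. Control peaks will be much more widely scattered around the cycle. Any residual synchrony from germination or spraying is shared by both groups and will not remove that contrast.

This screen would thus give a false positive for humidity. To test humidity itself, cycle it at a fixed air temperature, monitor leaf temperature, and include a group given only a matching leaf temperature cycle.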